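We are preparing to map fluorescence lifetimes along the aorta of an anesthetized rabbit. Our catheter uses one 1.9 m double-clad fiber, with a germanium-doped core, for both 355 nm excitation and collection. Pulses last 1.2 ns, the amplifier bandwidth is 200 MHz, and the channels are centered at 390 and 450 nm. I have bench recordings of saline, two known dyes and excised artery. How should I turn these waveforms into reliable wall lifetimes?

Gate out the first pulse in each waveform before calculating anything. That pulse is fiber fluorescence, which shares the artery's bands and passes your filters. It comes mainly from the launch end, so the wall's emission arrives separately, later by Δt = 2nL/c, where n is the group index and L is the length. For your catheter, that is about 19 ns. Leaving in a burst worth a tenth of the signal would lower the lifetime by about 1.9 ns.

1. Align the beam into the inner cladding, with as little as possible entering the core. Make sure the burst does not saturate the detector.
2. Keep your present length, which should let the burst fade before tissue light returns.
3. Superimpose the saline and artery recordings. Your signal is the pulse near Δt that appears only with tissue.
4. Start the gate in the valley, preserving the whole rising edge, and extend it through five to seven lifetimes. Subtract the constant baseline.
5. Examine saline within that gate. If it is still falling, use more fiber or subtract the blank.
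6. Calibrate each channel with one dye. Its gated centroid minus its known lifetime is t₀, the instrument response centroid including transit time.
7. Compute τ = ΣtI(t)/ΣI(t) − t₀, where I is the gated signal. This intensity-weighted mean is relatively insensitive to modal dispersion.
8. Vary the distance between tip and sample, and confirm that the lifetime holds steady. Then measure the second dye independently, aiming for agreement within a few percent.

The approach rests on evidence from a single instrument, so run these checks on your fully assembled catheter before the animal session. Look especially for a saline pulse at the tissue's arrival time. Fluorescent glue or sheathing near the tip emits at that moment, and no gate can remove it.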